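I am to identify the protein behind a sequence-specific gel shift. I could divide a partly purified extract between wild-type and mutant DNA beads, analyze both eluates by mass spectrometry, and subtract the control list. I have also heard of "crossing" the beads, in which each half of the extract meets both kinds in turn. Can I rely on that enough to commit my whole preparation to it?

I must move each supernatant onto fresh beads of the opposite type, so the control reaches mutant beads already depleted of factor. Without that, background can hide the factor, and leakage into the control can get it subtracted. Crossing, followed by subtraction and spectral-count ranking, does identify the fly factor Elba, but I can't assume it outperforms one pass. I'll pilot it with equal bead volumes, comparing both rounds' eluates by gel shift and silver stain. If background or control activity falls and most wild-type activity survives, I'll commit the preparation. Otherwise, I'll use one pass.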